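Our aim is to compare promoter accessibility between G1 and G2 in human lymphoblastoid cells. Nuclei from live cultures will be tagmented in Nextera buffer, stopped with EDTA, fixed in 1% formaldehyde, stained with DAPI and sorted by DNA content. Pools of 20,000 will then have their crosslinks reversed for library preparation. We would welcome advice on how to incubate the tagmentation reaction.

Colleague's review: Adding a treatment to an established method can move its best operating point, leaving the default a poor fit. Formaldehyde does this in ATAC-seq, where previously fixed nuclei yield about 1.5-fold higher transcription start site enrichment at 55 °C than at the usual 37 °C.

For that to matter, the crosslinks must exist while the transposase is working. In your sequence of steps, the reaction is over before fixative is added, and later crosslinking cannot move insertions already made. You are therefore tagmenting native chromatin. Use the ordinary incubation, 37 °C for 30 minutes, and then stop, fix and sort as you describe.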